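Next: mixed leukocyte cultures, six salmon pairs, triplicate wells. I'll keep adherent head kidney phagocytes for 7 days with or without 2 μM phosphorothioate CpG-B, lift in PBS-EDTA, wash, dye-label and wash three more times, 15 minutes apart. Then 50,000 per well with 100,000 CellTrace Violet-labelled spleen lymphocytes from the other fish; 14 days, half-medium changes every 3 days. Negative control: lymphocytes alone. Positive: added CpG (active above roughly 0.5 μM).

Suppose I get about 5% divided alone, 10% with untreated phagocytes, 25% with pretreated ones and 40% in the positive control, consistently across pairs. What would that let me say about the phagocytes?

I first wonder whether CpG could travel with the phagocytes and stimulate lymphocytes directly, since phosphorothioates are sticky and durable. Assuming 200 μL wells, reaching 0.5 μM takes 100 pmol. Four washes at a conservative twentyfold each reduce free CpG from 2 μM to roughly 0.01 nM, which is negligible.

What about CpG stored in the cells? At roughly 1 pL each, 50,000 cells occupy 50 nL. Even if they concentrated it a hundredfold and released everything at once, that gives 10 pmol, or 50 nM, tenfold below the active level. Reaching threshold would require about 2 mM inside the cells. The spaced washes and medium changes lower exposure further. Local transfer at cell contacts remains possible, but is an unlikely explanation for half the positive control's increase over untreated phagocytes.

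I also consider what fourteen days does to the percentages. Dividing cells multiply while resting ones die, so 25% divided does not mean a quarter originally responded. Survival differences alone would need about threefold fewer undivided cells to turn 10% into 25%, which seems unlikely from pretreated stimulators and would show in absolute live counts. The phagocyte label lets you gate those cells out.

I would conclude that CpG pretreatment makes the phagocytes better stimulators of allogeneic spleen lymphocyte proliferation, raising the divided fraction above background from about 5 to 20 percentage points. That is consistent with functional maturation. Attributing it specifically to alloantigen presentation, as opposed to cytokines or other accessory signals, would take autologous controls and identification of the dividing cells.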